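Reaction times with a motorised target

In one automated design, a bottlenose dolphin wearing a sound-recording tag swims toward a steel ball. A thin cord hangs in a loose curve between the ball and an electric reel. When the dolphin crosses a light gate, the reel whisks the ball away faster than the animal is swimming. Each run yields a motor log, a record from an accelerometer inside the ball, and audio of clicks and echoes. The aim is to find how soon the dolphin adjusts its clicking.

A latency counted from motor start or first acceleration will be too long, possibly twofold. The reel initially just tightens the cord and turns the ball, which excites the sensor but barely alters the echo. Take time zero from the dolphin's recording instead. Stack the echo envelopes from successive clicks into an echogram, showing range against time. The ball traces a V as its range falls and then rises. Measure latency from the apex, keeping only sharp turns, and use the accelerometer to describe how hard the reel pulled.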